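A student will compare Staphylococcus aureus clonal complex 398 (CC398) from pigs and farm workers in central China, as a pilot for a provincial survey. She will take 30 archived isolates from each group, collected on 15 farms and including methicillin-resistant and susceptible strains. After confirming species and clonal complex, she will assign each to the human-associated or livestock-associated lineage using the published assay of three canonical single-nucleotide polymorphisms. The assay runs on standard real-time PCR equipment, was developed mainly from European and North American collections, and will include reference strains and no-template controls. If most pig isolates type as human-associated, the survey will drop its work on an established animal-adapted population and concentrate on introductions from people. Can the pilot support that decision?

The decision needs a human-associated call to mean that an isolate came recently from people, so I need to see what else could produce that call.

Reference strains and no-template controls should catch failed reactions and contamination, and confirming CC398 excludes unrelated clones. Including susceptible strains avoids selecting a lineage through its resistance. Thirty pig isolates from 15 farms will be clustered, but should reveal a large majority well enough for a pilot.

That leaves the markers themselves. They identify branches of a tree built mainly from European and North American isolates, and the host names describe where those branches were found. The livestock branch is understood to have arisen from within a human-associated population. So the human-associated call effectively covers CC398 outside that one branch, and the three sites need have nothing to do with host adaptation.

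What if CC398 had entered Chinese pigs separately and circulated there for decades? I would expect it to keep the human-associated alleles and type cleanly as human, with every control passing. I don't know that this has happened, but nothing stated excludes it, and the survey would then abandon the very population it should study.

Could the workers settle it? Matching calls in both groups fit transmission in either direction. Testing for scn and tet(M) would be suggestive, but both are on mobile elements. I need the relationships among the isolates. Repeated introductions should scatter pig isolates among human lineages, whereas an established population should form pig-dominated clades spanning farms, with diversity of their own. Sixty genomes is a manageable number.

As designed, the pilot cannot support that decision. I would sequence the 60 isolates, analyse them alongside public Chinese and international CC398 genomes, and keep the animal-adapted work in the survey until that tree is available.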